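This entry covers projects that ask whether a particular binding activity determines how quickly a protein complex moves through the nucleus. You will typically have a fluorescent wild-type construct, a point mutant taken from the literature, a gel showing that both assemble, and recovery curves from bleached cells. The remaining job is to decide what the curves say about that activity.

1. Purify both complexes and compare endogenous partner bound per complex across replicates. An assembled mutant can still lose a slow partner, such as RNA polymerase II, and speed up for that reason.
2. Confirm loss of ligand binding and its dependent function in your own construct. Published defects do not always reproduce, and residual binding makes normal recovery uninformative.
3. Interpret only mutants that pass both checks, preferably two. If they disagree, suspect the one whose mobility changed, because it may have lost a contact you did not test.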